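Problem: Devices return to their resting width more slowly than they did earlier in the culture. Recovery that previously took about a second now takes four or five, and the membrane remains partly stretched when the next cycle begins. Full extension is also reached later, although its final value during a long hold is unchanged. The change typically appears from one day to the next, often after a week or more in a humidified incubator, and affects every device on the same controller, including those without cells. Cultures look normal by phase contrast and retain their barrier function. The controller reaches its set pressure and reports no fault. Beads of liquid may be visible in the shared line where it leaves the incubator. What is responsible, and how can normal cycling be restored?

The likeliest cause is condensed water partly blocking the shared vacuum line. Warm, humid air is drawn from the incubator through the PDMS and any small leaks, then condenses where the tubing cools. Once enough collects to form a slug or wet a filter, airflow drops abruptly. Stretch and recovery both slow, but pressure still equalizes during a long hold, so final extension is unchanged. The controller senses pressure on its own side of the restriction and sees nothing wrong. Slowing in cell-free devices rules out the tissue.

Pause cycling, vent the system, and disconnect the shared line at both ends. Replace it, or drain it and blow it through with dry air, keeping the devices and controller disconnected. Replace any inline filter too, since a wetted hydrophobic filter can restrict flow while looking normal. Then film a blank device. Recovery in about a second confirms the diagnosis. If the liquid is pink or leaves a salty residue, look for a device leaking medium into its vacuum chamber.

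If recovery remains slow, check for remaining water in the manifold or tubing pinched by the door, then for a clogged exhaust filter or sticking valve. Connecting a blank directly to the controller with short, dry tubing separates these possibilities. Normal cycling puts the fault in the lines, while slow cycling points to the controller, which may need drying or servicing. Until it is fixed, lengthen the cycle enough to allow full relaxation.

To prevent recurrence, fit a small water trap at a low point just outside the incubator, with the tubing sloping toward it and the controller and its filter above it. Keep the trap small because added volume also slows cycling. Empty it regularly and time the recovery of a blank daily. The cultures are probably still usable, but record the affected period, since they experienced a smaller cyclic strain on top of a sustained stretch.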